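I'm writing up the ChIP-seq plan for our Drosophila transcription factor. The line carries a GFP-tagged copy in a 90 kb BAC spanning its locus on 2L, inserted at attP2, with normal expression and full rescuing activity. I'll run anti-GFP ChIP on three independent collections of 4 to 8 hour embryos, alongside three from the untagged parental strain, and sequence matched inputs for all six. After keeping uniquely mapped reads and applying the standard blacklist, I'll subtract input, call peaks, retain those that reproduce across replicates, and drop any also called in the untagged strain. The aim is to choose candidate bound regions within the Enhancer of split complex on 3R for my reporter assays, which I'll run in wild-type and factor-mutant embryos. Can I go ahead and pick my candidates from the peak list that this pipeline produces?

Your BAC brings in 90 kb of extra sequence along with the tagged gene, and those reads will map back to the native locus on 2L. The added copies could distort peak calls there, since simple input subtraction does not fully correct for dosage and the untagged strain lacks them. Marker sequences could cause similar trouble at their own native loci, and the insertion could disturb chromatin around attP2 on 3L. None of this puts extra reads in Enhancer of split on 3R.

The BAC may also carry neighboring genes whose dosage rises, and GFP could alter how the factor behaves. Normal expression and full rescue make a substantial change in its binding unlikely, though, and nothing you describe suggests an indirect effect on your region.

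Then there is the antibody, which can bring down some chromatin regardless of the tag, particularly at open, heavily transcribed sites. That is relevant because the complex is very active at 4 to 8 hours. Your untagged embryos at the same stage are the right control for it, and the matched inputs account for uneven shearing and recovery. Dropping shared peaks could cost you a real site, but you need good candidates and can live with an incomplete list. The related genes in the complex do not worry me much either. Their regulatory sequences should be distinct enough to map, and discarding ambiguous reads would tend to lose signal rather than invent it.

What remains is that the tagged factor could crosslink at a busy enhancer without regulating it. The untagged strain cannot exclude that, and such a peak could reproduce perfectly well. But comparing reporters in wild-type and mutant embryos is exactly how you will learn whether a fragment's activity depends on the factor. I would expect some candidates to fail there, which is an ordinary cost of this kind of screen.

I am confident that the pipeline suits this purpose, so go ahead and pick your candidates from its peak list.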